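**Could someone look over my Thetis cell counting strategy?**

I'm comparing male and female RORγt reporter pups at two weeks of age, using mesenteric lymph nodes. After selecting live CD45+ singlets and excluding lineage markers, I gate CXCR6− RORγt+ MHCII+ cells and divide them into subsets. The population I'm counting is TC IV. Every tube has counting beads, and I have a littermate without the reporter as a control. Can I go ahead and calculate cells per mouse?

**Best answer**

Yes, your strategy suits that question. A reporter gate causes trouble when someone wants total TC I. That subset has the weakest RORγt expression, and approaching half of it is reporter-negative in mesenteric nodes at this age. Those cells have to be counted as lineage-negative, CXCR6−, MHCII-high and NCAM1+, with no reporter requirement.

You are counting TC IV, however. Like TC II and TC III, they express more RORγt, so the standard gate is appropriate and you have no reason to rebuild it.

Set the reporter threshold using your control littermate, keep your existing subset gates, and apply them consistently to both sexes. For each pup, multiply the TC IV events by the ratio of beads added to beads acquired, then divide by the proportion of the suspension that went into the stain. No adjustment for reporter-negative cells is needed. Compare those per-mouse numbers between males and females, allowing for litter if you used several, and describe the gates in your methods.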